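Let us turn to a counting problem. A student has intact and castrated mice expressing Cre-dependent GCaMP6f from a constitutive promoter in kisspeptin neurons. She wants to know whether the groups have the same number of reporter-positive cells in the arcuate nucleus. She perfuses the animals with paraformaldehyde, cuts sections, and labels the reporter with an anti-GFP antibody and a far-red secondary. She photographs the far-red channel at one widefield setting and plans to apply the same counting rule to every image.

Is one setting reasonable? In living slices, you would have cause to hesitate. These neurons can glow several times more brightly after gonadectomy, apparently without extra indicator protein, possibly because their resting calcium changes. You would pilot the illumination in both groups to avoid clipping stimulated responses.

But look at where her photons come from. The tissue is fixed, and she is imaging a dye attached to an antibody. That signal marks the reporter protein and does not follow calcium. There is no living resting state to shift, and there is no stimulated peak to leave room for.

So her plan is right. She should stain the groups together, keep illumination, exposure and gain the same, and confirm ordinary image quality against a negative control. She should sample matching levels of the nucleus and count with one rule while blind to surgery. Then she can calculate one value per mouse and compare the groups. Adjusting the lamp separately for each group would only make that shared counting rule harder to defend.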